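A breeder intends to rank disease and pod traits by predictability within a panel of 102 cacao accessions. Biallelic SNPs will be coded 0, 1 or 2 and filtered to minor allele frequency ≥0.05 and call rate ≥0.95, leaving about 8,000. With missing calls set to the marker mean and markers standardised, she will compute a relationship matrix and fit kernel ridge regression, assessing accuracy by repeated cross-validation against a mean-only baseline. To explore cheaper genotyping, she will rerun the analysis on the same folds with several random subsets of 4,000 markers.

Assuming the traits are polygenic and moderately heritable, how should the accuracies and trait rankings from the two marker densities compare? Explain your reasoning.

Let's start from the position of a causal allele in one of these trees. It has passed through successive meioses along with its neighbours on a chromosome segment, and any of several SNPs can report that segment's presence. When we discard half the markers at random, it usually keeps some of those reporters. Over a genome of roughly 400 Mb, we go from one marker per 50 kb to one per 100 kb, and the model pools them all into a measure of how much each pair of trees shares.

Could thinning lose something important? In diverse cacao, local linkage disequilibrium can be short, so some alleles will lose their best tag. That could matter for a trait dominated by one locus, but ours are polygenic, and prediction among 102 accessions rests mostly on ancestry and long shared segments. We can roughly estimate the disturbance to each relationship as the square root of (1/4,000 − 1/8,000), or 0.01. That is small beside differences of a tenth or more among relatives and genetic groups. Mean imputation affects at most 5% of calls per marker and acts similarly at both densities.

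Could the ranking still move? With this panel size, each accuracy is uncertain by roughly 0.1, but we reuse the same trees, phenotypes and folds, so most of that error is shared between densities. It limits our confidence in the true order of similar traits while adding little to the difference between runs.

We should expect nearly the same accuracies with 4,000 markers as with 8,000, typically within roughly 0.01–0.03, with perhaps a slight average loss and some subsets doing better by chance. Clearly separated traits should keep their order, and only near-ties should swap. For prediction within this panel, the cheaper density should suffice, because accession number and phenotype quality are the main limits.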